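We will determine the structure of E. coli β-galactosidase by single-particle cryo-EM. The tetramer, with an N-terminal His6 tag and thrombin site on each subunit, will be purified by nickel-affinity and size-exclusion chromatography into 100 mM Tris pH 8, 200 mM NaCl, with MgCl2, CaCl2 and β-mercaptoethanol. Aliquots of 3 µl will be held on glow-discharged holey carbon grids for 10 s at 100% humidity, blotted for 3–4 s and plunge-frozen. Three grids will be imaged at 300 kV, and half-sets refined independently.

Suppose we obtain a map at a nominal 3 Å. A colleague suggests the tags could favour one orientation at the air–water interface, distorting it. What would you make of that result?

The 3 Å figure cannot answer your colleague, because it averages over directions. Independently refined half-sets share the same missing views, so they can agree well while the map is smeared along one axis.

The proposed mechanism fits this sample. After blotting, a tetramer reaches a surface of the thin film within roughly a millisecond or less, giving it many chances to adsorb before freezing. Each particle carries four flexible tag-and-linker extensions at symmetry-related positions. Histidines are largely uncharged at pH 8, and several weak contacts can act together to hold one face at the interface. A few kT of advantage would enrich that pose roughly tenfold or more, and you have no surfactant or support film to compete. Three similarly prepared grids would share the bias.

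Could symmetry rescue it? D2 symmetry supplies four equivalent views, which helps with moderate bias, but these collapse onto essentially one projection direction if particles lie along a twofold axis. Untagged β-galactosidase is a well-behaved specimen, but that does not guarantee the same for a construct with different exposed termini.

I would therefore expect preferred orientation, probably promoted by the tags, with resolution worse than 3 Å along the dominant viewing direction and density stretched that way. Before building a model, inspect the angular distribution, directional FSC and side-chain density. Then remove the tags with thrombin, repeat size exclusion and freeze under identical conditions. Broader views and a more isotropic map would establish the tags as the cause. If bias persists, try surfactant or collect at about 30–40° tilt.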